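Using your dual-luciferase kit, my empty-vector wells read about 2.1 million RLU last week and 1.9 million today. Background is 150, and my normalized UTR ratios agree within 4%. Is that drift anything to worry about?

No, that drift is nothing to worry about. A drop of about 10% in raw signal between weeks is normal variation from cell number, transfection efficiency, and reagent age or temperature. Your signal is more than 10,000 times background, and ratios agreeing within 4% show that normalization is doing its job.

Carry on as you are, keeping empty-vector wells on each plate and comparing samples with that plate's control. Let reagents reach room temperature before reading, and freeze reconstituted firefly substrate in single-use aliquots. I would only investigate if the raw signal kept falling run after run, suddenly dropped severalfold, or the control ratios moved beyond their usual spread.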